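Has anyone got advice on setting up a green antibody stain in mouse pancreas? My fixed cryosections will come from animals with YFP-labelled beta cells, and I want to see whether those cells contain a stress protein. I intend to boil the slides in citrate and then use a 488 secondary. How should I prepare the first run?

**Best answer:** Begin without antibodies. In fixed zebrafish retinal sections, YFP can stay fluorescent through citrate boiling and even borohydride bleaching, although labs report differing results. For mouse pancreas that is a risk to test, since any remaining YFP would look just like your stain.

Image unstained reporter sections before and after your exact retrieval, at the exposure planned for the antibody. Include an identically treated YFP-negative littermate. Use the 488 secondary if the treated islets are equally dim in both. If the reporter islets stay brighter, or you skip the test, use far-red.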